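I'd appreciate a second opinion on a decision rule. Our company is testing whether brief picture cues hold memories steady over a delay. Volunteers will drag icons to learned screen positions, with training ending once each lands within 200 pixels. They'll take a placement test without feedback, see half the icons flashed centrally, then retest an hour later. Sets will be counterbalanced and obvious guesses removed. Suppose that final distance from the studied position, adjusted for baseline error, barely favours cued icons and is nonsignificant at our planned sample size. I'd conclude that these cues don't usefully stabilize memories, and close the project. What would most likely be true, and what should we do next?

Counterbalancing should take care of icon difficulty, and removing obvious guesses limits noise from forgotten items. Central presentation could pull responses toward the middle, but it supplies no correct location, and I have no particular reason to think that pull would dominate.

That absence of location information matters in another way, though. A cue can only reactivate whatever the person remembers. Your training accepts placements up to 200 pixels off, so people may finish with quite inaccurate memories. The baseline test is also a learning event, because placing an icon without feedback rehearses the chosen position. By the time you flash the cue, the memory available for stabilizing is probably the person's own slightly wrong location.

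Suppose someone places an icon 120 pixels left of its target. If it returns to exactly that spot an hour later, the memory has held perfectly. If it lands 120 pixels above the target, it has moved about 170 pixels. Your measure scores both as unchanged, and adjusting for baseline error cannot recover the lost direction. Random drift does increase target error on average, but only weakly when the existing error is large relative to the drift.

So your null would most likely mean that cues do little for accuracy, while leaving stability largely untested. I think there is a good chance that cued icons stay closer to their baseline placements, though I'm much surer of the measurement gap than of that effect.

I wouldn't close the project yet. Specify one further analysis now, comparing cued and uncued icons on the distance between each baseline placement and its retest placement. It needs no new volunteers. Close the project if the confidence interval on that difference excludes a benefit large enough to matter to you.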